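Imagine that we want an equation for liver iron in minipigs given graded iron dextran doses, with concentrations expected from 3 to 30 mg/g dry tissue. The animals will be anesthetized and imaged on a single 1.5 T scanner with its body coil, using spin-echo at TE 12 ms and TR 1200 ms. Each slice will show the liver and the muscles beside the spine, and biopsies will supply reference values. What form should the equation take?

Begin with what a pixel records. Liver intensity is approximately L = g × P × exp(−TE/T2), where g is the scanner's arbitrary scale and P covers proton density and recovery between pulses. Iron shortens T2, so the liver darkens as it loads. Muscle in the same image gives M = g × m, where m is its unscaled signal. In Q = L/M, the shared factor g cancels.

Canceling g does not guarantee a better fit. In minipigs on at least one 1.5 T scanner, Q fits biopsy iron less well than L when TE is 12 ms, TR is 300–1000 ms and iron is no higher than 34 mg/g. On a stable setup under those conditions, we would regress on L alone.

Our TR, however, is 1200 ms. At that timing the penalty is absent, and the ratio fits slightly better, both in our range and on up to about 115 mg/g. The usual division therefore gives us scale cancellation with no loss of precision.

1. On one slice, draw a 10 × 10 mm region in homogeneous liver and another in paraspinal muscle, keeping away from vessels and artifacts.
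2. Divide the liver mean by the muscle mean to obtain Q.
3. Pair each Q with that animal's biopsy concentration, C, in mg/g dry tissue, and take the natural logarithm of C.
4. Fit the empirical line ln C = a + bQ by least squares. The slope should be negative, since darker livers hold more iron.
5. Estimate prediction error by removing each animal in turn and predicting it from the rest. An individual estimate can miss biopsy by around 30%.
6. Invert the logarithm to convert new scans taken with the same protocol.

For these pigs we keep the muscle reference and report C = exp(a + bL/M).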